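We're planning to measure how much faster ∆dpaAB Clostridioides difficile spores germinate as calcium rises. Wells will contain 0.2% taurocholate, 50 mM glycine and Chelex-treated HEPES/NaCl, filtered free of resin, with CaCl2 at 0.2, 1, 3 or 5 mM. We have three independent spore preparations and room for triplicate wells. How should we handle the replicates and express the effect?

Best answer: Stripping a buffer raises the question of whether your baseline has lost two functions at once, which would inflate any effect measured against it. These spores appear to need low-micromolar calcium, probably as a cofactor, quite apart from the co-germinant signal. Resin might remove that trace, which is why a zero-calcium baseline should be untreated buffer.

For that to distort a comparison, though, some wells must actually run short. Your lowest dose is 0.2 mM, far above the trace range, so none does.

Analyse it as an ordinary dose series. Put all four concentrations on each plate, average the triplicates, and divide each rate by the same preparation's rate at 0.2 mM. Report those ratios with their spread across preparations, taking n as three.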